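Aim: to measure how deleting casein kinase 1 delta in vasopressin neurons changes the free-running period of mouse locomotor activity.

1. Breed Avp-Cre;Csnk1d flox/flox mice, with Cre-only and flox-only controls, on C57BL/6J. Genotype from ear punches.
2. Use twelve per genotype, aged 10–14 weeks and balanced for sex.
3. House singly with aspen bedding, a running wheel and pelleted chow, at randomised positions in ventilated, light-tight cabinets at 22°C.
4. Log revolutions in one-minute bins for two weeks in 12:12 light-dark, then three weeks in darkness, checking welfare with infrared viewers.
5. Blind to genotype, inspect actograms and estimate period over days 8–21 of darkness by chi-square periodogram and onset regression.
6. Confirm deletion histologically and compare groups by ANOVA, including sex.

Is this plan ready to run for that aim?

A misleading period estimate here would most plausibly come from the genetics or from the recording conditions. Some Avp-Cre alleles reduce vasopressin production, and loxP sites can disturb a gene before recombination, but your Cre-only and flox-only groups would reveal either effect. Incomplete deletion could understate the phenotype, which the histology addresses. Unnoticed germline recombination is harder to see, but nothing here suggests it, and losing one copy throughout the body should have a small effect that would also tend to appear in flox-only littermates.

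The wheel deserves thought because running feeds back on the clock, and mutants might run differently. That feedback is usually modest, roughly tenths of an hour, and every group has the same access. Your revolution counts would expose a large difference in running, and period under wheel access is a legitimate measure of the behaviour you named. Deletion will also reach vasopressin neurons outside the suprachiasmatic nucleus, but that would undermine only a claim about that nucleus specifically, which your aim does not make.

An unnoticed time cue could pull rhythms towards 24 hours and conceal a difference. Light-tight cabinets and infrared checks remove the likeliest cues, and C57BL/6J controls running at their usual period of slightly under 24 hours would argue against entrainment. After-effects of the lighting schedule can linger, but all groups share that history and you discard the first week of darkness. Finally, weakened coupling between clock neurons could blur onsets or lengthen the active phase. Fourteen days of fine-grained data, analysed by two methods alongside the actograms, should make such instability apparent and still resolve a meaningful period change.

I am fairly confident that none of these risks is large enough to justify altering the design. The chance of a misleading result seems low for the question as you have framed it, so I would go ahead as planned.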